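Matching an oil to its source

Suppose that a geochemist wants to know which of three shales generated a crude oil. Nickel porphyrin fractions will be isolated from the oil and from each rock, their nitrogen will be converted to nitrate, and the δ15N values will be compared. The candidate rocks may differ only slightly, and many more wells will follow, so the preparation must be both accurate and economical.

The customary preparation irradiates every fraction with UV before persulfate oxidation. Its weakness is that it spends 6 h and adds solvent nitrogen without establishing that the material needs it. Irradiation is not always necessary: 0.05 M K2S2O8 in 0.5 M NaOH alone converts almost all the nitrogen in pure vanadyl octaethylporphine to nitrate. Complete conversion has not been demonstrated for nickel porphyrins or natural extracts, however, and partial conversion could shift δ15N enough to suggest the wrong source. The choice must therefore be made on the fractions themselves.

1. Set the agreement required in nitrate yield and δ15N, bearing in mind the smallest difference between rocks that must be resolved.

2. Divide the oil fraction and each rock fraction into equal replicate aliquots at the intended working load. Success with a light load does not vouch for a heavy one.

3. Irradiate half the aliquots in dichloromethane for 6 h, and leave the rest unirradiated.

4. Give each set its own blanks, carried through every step. Solvent from chromatography and irradiation contributes about 0.13 nmol N per mL in addition to the reagent blank.

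5. Dry both sets under high-purity N2. Add oxidant containing 1.35 g recrystallized K2S2O8 and 2.0 g NaOH per 100 mL, and autoclave them together. A starting condition, adopted from bulk particle digestion, is 120°C for 55 min.

6. Measure the amount of nitrate, n, and its isotope value, δ. With nb and δb for the matching blank, the corrected amount is n − nb and the corrected δ15N is (nδ − nbδb)/(n − nb).

7. Compare the sets. Lower nitrate or a different δ15N in the unirradiated aliquots means that UV must stay.

For this correlation, irradiate all the oil and shale fractions by default, and drop the step only for those materials and loads whose splits agree on both measurements.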